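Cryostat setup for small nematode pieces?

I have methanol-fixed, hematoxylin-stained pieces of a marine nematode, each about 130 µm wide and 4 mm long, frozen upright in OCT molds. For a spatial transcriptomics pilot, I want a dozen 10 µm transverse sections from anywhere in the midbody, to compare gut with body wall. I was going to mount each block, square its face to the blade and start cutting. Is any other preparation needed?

Best answer: A thin worm gives full-length sections only when it lies almost exactly in the cutting plane. At your dimensions, a 2° lean inside the block would leave none, which is why lengthwise series benefit from re-embedding on OCT already cut flat on the chuck.

You want transverse sections, though. The same lean only makes each circle imperceptibly oval, and you have millimeters of worm to cut through. Mount the blocks as planned, square the face, trim to the midbody and collect your dozen.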